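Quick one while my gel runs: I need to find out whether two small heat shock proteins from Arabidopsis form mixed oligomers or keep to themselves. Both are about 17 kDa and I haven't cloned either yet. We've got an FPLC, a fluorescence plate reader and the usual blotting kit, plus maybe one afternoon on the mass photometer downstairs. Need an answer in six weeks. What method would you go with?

I'd purify the two proteins separately, mix them, and test whether a tagged version of one pulls down the untagged other, then confirm by size exclusion. Their masses are too similar for mass photometry to distinguish mixed from pure oligomers with the same subunit count.

1. In weeks 1 and 2, order synthetic genes in a T7 vector, each with and without a C-terminal Strep-tag II. Leave off any transit peptides. Order N-terminally tagged versions as a fallback too, since a tag's position can weaken a pull-down and it's hard to predict which end is safer.

2. In weeks 3 and 4, express in BL21(DE3). Purify the tagged proteins on Strep-Tactin and the untagged ones by anion exchange, then run each on Superdex 200. Tags can disturb assembly, so check that both versions elute alike, often around 200 to 300 kDa. If they don't, or the tagged protein is clipped or poorly recovered, try the tag at the other end.

3. In week 5, mix tagged A with untagged B at about 10 µM each in HEPES pH 7.5, 150 mM NaCl and 1 mM DTT. Incubate for an hour at 25 °C and at 42 °C, since heat speeds subunit exchange. Cool, spin, pull down, and resolve on a 15% gel. Repeat with the tags swapped.

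4. Include tagged A with untagged A to prove that exchange occurs, and each untagged protein alone to check for sticking to the resin. Without the positive control, a negative means little.

5. In week 6, run the eluates on the sizing column. Both proteins in one normal-sized oligomer peak indicates co-assembly, whereas material in the void suggests aggregation.

If the bands overlap, try native PAGE of the untagged mixtures and look for new intermediate bands. If you want exchange rates, label the proteins with donor and acceptor dyes and follow FRET in the plate reader. I'd save the photometer for checking stoichiometry, measuring promptly because oligomers can dissociate at nanomolar concentrations.

Before ordering, check which classes they belong to. Cytosolic class I proteins generally mix with each other, as do class II, but the two classes usually stay separate.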